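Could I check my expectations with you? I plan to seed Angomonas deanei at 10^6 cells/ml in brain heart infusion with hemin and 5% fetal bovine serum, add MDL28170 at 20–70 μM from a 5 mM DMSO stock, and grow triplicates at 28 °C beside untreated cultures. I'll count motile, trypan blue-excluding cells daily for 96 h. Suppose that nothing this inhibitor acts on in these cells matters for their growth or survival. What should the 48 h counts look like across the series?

The count responds to the number of cells that move and have intact membranes. If the inhibitor's targets are irrelevant to growth and survival, a lower count would require something else in the addition to slow division or make living cells score as dead.

The main candidate is DMSO. A 5 mM stock delivers 0.4% solvent at 20 μM and 1.4% at 70 μM, while untreated cultures receive none, so any solvent effect would resemble a dose response. However, cultured insect-stage trypanosomatids generally tolerate around 1% DMSO, with substantial inhibition usually requiring more. Assuming a doubling time of roughly 6 h, halving the 48 h count would take about a 12% reduction in growth rate sustained over eight doublings. A slight slowing at 1.4% is plausible, but cultures seeded at 10^6 cells/ml in this rich medium should be nearing their plateau by then, allowing slower ones to narrow the gap. Solvent is therefore unlikely to produce a steep decline across this series.

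MDL28170 is also poorly soluble in water, and precipitate could interfere with a turbidity reading. Here it would matter little, because particles would not be mistaken for swimming flagellates.

The 48 h counts should therefore be approximately flat across the series and close to the untreated value, roughly in the range of 10^7 to 10^8 cells/ml, with nearly all cells motile and excluding dye. At most, a modest dip might appear at the highest doses, which a 1.4% DMSO culture would identify as a solvent effect. A large, progressive fall would not be expected under the stated assumption and would point to an action of the compound itself.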